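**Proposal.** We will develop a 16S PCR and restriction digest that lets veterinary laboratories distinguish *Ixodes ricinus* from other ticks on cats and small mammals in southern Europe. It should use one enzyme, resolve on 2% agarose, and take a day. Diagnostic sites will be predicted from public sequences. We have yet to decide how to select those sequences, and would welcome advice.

**Review.** The records you select will define the species for everyone who uses the test. Whenever a tool is designed from a reference, a wrong name gets built in, and the tool then performs exactly as predicted on the wrong target. A specificity screen won't object if the real owner of the sequence is missing from it.

The tempting choice is a complete mitogenome. However, JN248424.2, though labelled *I. ricinus*, has a 16S region that matches *I. acuminatus* perfectly. A pattern designed from it could report that tick as *I. ricinus* and miss the species you want.

Choose records by corroboration instead. Start with all the ticks plausible on these hosts, including synonyms, and obtain several independently identified 16S sequences for each. Budget for sequencing vouchers of those with none. Trim to the intended amplicon, build a bootstrapped maximum-likelihood tree, and leave out, pending verification, any record that joins another species or lies far from its own. Pick the enzyme from what remains, then test it on specimens identified by morphology and COI that had no part in the design.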